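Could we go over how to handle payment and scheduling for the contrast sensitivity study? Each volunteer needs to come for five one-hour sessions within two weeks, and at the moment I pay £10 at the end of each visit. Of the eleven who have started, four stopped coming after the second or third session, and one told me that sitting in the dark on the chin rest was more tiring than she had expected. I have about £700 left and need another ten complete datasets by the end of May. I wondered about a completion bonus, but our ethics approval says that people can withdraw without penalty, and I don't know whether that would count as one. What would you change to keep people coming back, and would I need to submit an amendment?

I'd make the sessions easier first, then add a modest bonus. Use blocks of five to eight minutes with breaks off the chin rest, adjust the chair carefully, and allow time to readapt if the lights go on. Describe the tiredness honestly when recruiting. Book all five visits at once with a spare slot, send reminders the day before, and tell people how they are progressing.

A completion bonus usually isn't considered a penalty if it is small and people keep everything they have earned. It does change the approved payment and information sheet, so submit an amendment now and wait for approval before offering it. Include any changes to session length, and ask about giving current volunteers the bonus too.

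Keep £10 per visit and add £10 for finishing. Ten completers would cost £600, leaving enough for four dropouts at about £25 each. Without a bonus, your present dropout rate implies about sixteen starters and £650 in total. Both are tight, so first subtract anything needed for people still taking part.

If approval would be slow, skip the bonus and rely on comfort and scheduling. Start everyone by early May to leave time for replacements, and check whether the partial datasets are usable under your consent terms, since a mixed model can accommodate missing sessions.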